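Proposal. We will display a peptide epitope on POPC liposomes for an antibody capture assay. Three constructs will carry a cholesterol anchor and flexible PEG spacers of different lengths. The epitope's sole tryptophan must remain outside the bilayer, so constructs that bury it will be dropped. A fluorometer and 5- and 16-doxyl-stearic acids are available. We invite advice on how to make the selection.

Review. The reagents listed invite you to treat a probe's place in a structural drawing as its place in the sample. Anything on a pliable tether can meet its target somewhere quite different, and the signal won't reveal which partner travelled.

In these liposomes, the nominally deep 16-doxyl group probably travels to the interface. It could quench a well-displayed epitope, which you would score as submerged, and you might discard your best construct.

Please state that quenching by 16-doxyl without 5-doxyl is compatible with a water-exposed tryptophan and will not be converted into a depth. Select on acrylamide accessibility instead. For each construct, obtain the Stern–Volmer constant in buffer and with liposomes, using 290 nm excitation and an untagged control. Retaining about 60% or more is consistent with exposure, although that guide rests on limited evidence. Record spectra alongside, treating emission near 350 nm as favourable and a blue shift with brightening as a sign of burial. A construct that never attaches would pass both tests, so add a di-8-ANEPPS binding titration, and advance those that both bind and remain accessible.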